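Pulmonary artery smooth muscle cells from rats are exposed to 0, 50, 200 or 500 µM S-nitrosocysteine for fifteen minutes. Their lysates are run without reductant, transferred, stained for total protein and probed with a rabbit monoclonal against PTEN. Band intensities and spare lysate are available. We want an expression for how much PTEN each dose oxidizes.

S-nitrosocysteine can create oxidized PTEN that a monoclonal barely detects. If fraction f is oxidized and detected with relative efficiency e, oxidized/(oxidized + reduced) equals ef/(ef + 1 − f), which understates f when e is below one.

The reduced band divided by total-protein stain, R, stays proportional to 1 − f regardless of e. Therefore, percent loss of reduced PTEN = 100 × (1 − R_dose/R_untreated).

This requires constant total PTEN, so split each lysate and verify that DTT equalizes the signal across doses. No recovery with ascorbate supports a disulfide. The evidence involves one antibody, so test yours.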